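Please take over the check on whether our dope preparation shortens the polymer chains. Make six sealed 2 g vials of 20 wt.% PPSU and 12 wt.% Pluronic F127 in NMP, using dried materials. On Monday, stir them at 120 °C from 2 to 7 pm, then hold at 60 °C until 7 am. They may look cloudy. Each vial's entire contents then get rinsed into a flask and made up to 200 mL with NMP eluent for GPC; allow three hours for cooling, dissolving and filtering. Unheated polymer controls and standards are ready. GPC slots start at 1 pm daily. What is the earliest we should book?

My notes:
Heating ends at 7 am Tuesday, after five hours at 120 °C and twelve at 60 °C. Three hours of workup takes me to 10 am, leaving three spare before that day's first slot. The question is whether anything about these samples uses up that margin or makes the run uninterpretable.

Cloudiness could mean that the dope has separated into PPSU-rich and Pluronic-rich phases. That would matter if I were taking an aliquot, because the phases could hold different chain lengths. But each whole vial gets rinsed into its flask, and a roughly hundredfold dilution in NMP, a good solvent for PPSU, should erase the separation. The dope will be viscous, but it is only 2 g, already swollen with solvent, so the dissolving allowance looks reasonable. I have no reason to wait for the vials to clear.

Each vial contains 400 mg of PPSU and 240 mg of F127, giving 2 and 1.2 mg/mL in 200 mL. Those are ordinary GPC loadings, so no further dilution or concentration is needed. The dope solvent is also the eluent solvent, which spares me any precipitation or drying step.

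The comparison deserves a closer look. If the unheated controls are PPSU alone, the heated samples also differ by containing F127, which at about 12.6 kDa could elute under the PPSU tail and imitate shortened chains. However, this polyether barely absorbs where aromatic PPSU does, and its refractive index is very close to that of NMP, while PPSU's is much higher. With either usual detector it should contribute little, so substantial PPSU scission would still show as a shift of the main peak. Drying and sealing also limit moisture uptake and solvent loss overnight, and any damage the heating does cause is what I am supposed to measure.

I'm confident the schedule holds without extra steps. I'll book Tuesday at 1 pm and run the six samples alongside the prepared controls and standards.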